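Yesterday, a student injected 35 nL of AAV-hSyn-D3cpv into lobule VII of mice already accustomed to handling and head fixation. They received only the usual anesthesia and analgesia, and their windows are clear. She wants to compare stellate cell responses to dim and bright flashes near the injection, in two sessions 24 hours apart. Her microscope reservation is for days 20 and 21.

Question 1. Should she keep the reservation?

No. Her cells should be bright enough by days 3–4, but without mannitol they may remain usable only until around day 6. Axonal blebbing and death would probably come long before her booking.

Question 2. Which dates should she request?

Taking injection as day 0, a conservative last day is day 5. The latest start equals last day − (sessions − 1) × spacing, which is 5 − 1 = day 4. If the mice have recovered, she should map on day 3 and record on days 4 and 5, counterbalancing flash order. Stacks at each session and on day 8 will help her flag recordings made just before damage.

Question 3. How could a later cohort gain time?

Intraperitoneal 15% mannitol at 30 mL/kg, given 15 minutes before virus, extends usability to roughly day 12, so she could plan to finish by day 10. Both estimates have slender support. She should examine pilot cells every two to three days from day 3, then stop experiments two to three days ahead of the first beading, swelling or cell loss.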